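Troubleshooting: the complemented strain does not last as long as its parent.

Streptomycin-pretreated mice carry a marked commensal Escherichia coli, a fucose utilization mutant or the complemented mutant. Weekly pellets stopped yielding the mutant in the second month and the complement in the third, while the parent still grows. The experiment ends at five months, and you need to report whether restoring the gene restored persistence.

Look inside before scoring the rescue. Strains missing from feces for two or three months can persist, sometimes at 10 to 100 times the fecal detection limit, and the complement may match its parent internally.

Keep every mouse until the endpoint. Collect final pellets, then separately weigh, homogenize, dilute and selectively plate proximal small intestinal, ileal, cecal and colonic contents. Compare CFU/g and the fraction of positive mice between strains within each segment. Evidence for hidden carriage is limited, so check each mouse's segments against its final pellet.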